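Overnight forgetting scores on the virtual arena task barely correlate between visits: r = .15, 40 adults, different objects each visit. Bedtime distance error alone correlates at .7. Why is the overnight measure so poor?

The likeliest reason is that forgetting is a difference score. Subtracting bedtime from morning error cancels the stable ability behind your .7 but keeps the noise from both tests. Nights and object sets add variation, and your .15 is itself imprecise (roughly -.17 to .44).

Correlate forgetting on odd and even objects within each visit to narrow it down:

- If that is also low, noise dominates. Add objects, limit wild misses with log errors, or lengthen the delay so people differ more.
- If it is good, suspect the night or object set. Match the sets, standardize sleep schedules and average several nights.

For individual differences, model morning error with bedtime error as a covariate, though this won't remove the noise. The score can still work well for comparing condition means.

If training was lenient and bedtime testing had no feedback, also try the distance between each object's bedtime and morning placements, since a remembered location can shift sideways with little change in error. Check its reliability too, as it may be no better.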